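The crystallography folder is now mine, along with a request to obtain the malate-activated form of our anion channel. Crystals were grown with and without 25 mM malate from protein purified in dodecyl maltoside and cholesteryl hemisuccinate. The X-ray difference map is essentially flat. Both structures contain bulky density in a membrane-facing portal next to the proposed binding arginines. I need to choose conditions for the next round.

First I will repurify with no cholesteryl hemisuccinate at any stage. Its succinate may occupy the malate site in both crystals and hold a lipid plug in place, which would explain the flat map. More malate might never dislodge an additive concentrated in micelles.

I will compare the new protein with and without malate. Since crystals average over states, I will also freeze cryo-EM grids and sort particles by pore and lipid density without symmetry. The precedent is slim, but only if removal changes nothing will I turn to membranes and voltage.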